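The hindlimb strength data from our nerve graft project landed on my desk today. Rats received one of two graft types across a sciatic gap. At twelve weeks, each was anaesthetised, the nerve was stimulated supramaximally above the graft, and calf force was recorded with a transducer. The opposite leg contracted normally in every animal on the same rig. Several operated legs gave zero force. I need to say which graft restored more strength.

A zero is ambiguous whenever a test depends on the animal choosing to take part. On a Rotarod, an injured rat may let go without trying, and treating that as inability adds variance and dilutes group differences. With such data I would want attempts recorded separately from performance, under rules set beforehand.

These rats, though, were anaesthetised, and the stimulator drove the contraction. Willingness played no part, so there are no refusals to separate out. The normal responses from the opposite legs also show that the rig worked. I can read a zero as a graft that restored no measurable force.

I will therefore analyse the data as usual, with one value per rat and every zero included. Leaving them out would flatter whichever graft failed more often. I will express force as a percentage of the opposite leg, plot all the animals, and compare the groups with a rank-based test that handles ties. Then I will report the size of the difference with its confidence interval.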